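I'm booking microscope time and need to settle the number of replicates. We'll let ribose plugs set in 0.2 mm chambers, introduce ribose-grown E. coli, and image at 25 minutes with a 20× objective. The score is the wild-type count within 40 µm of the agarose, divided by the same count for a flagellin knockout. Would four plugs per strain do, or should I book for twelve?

Before counting plugs, consider that your score divides by the number of passive cells next to a surface that precedes them into the chamber. Liquid hugging a surface can escape replacement during filling, and things that merely diffuse are slow to get into it. An error of that kind points the same way in every replicate.

Your knockout needs about an hour to diffuse 40 µm, whereas swimmers need seconds. Much of its counting window could be empty at 25 minutes. A few stray cells would then swing the score wildly, and twelve plugs would still overstate the attraction to ribose.

Spend the time on different controls. Non-swimmers can show a bare band followed by a plateau, probably owing to undisplaced liquid, so the baseline near the gel must come from unresponsive swimmers. Book three conditions: wild type with ribose, wild type with buffer only, and a swimming mutant lacking the relevant receptor with ribose. Start with about four independent plugs each, making twelve chambers, and photograph opposite sides of every plug. Stagger loading so that all are imaged at 25 minutes. Split your window into bands of at most 10 µm from the gel boundary, normalise to the distant plateau, and score against the two swimming controls.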